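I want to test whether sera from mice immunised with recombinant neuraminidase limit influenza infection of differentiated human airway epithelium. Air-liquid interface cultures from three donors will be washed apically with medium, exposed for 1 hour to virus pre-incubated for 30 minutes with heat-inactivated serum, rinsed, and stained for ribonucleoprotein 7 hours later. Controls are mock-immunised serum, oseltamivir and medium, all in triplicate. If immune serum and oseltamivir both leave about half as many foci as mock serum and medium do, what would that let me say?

You could say that serum from neuraminidase-immunised mice roughly halves the initiation of infection in differentiated human airway epithelium, about as much as oseltamivir does under these conditions. Provided the pattern holds across donors, it supports a role for neuraminidase early in infection that antibodies can block.

The timing is what makes this an early effect. Eight hours from first exposure allows roughly one replication cycle, so the number of foci mainly reflects how many cells the inoculum infected. Blocking progeny release, neuraminidase's more familiar job, would chiefly limit the later growth of those foci. Mock serum matching medium shows that nonspecific serum inhibitors do not explain the reduction, and oseltamivir shows that inhibiting the enzyme is enough to produce an effect of this size.

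Since neuraminidase helps virus escape sialylated decoys in mucus, I did consider whether your apical wash would remove the barrier of interest. A rinse with medium removes much of the loose, secreted mucus, but membrane-tethered mucins such as MUC1, MUC4 and MUC16 stay on the cells and cilia, and secretion continues. Every group gets the same wash, and losing some mucus should, if anything, make the virus less dependent on neuraminidase and shrink the difference. The oseltamivir result would itself show that this dependence survives in your washed cultures, so I would keep the wash as planned.

Report foci relative to mock serum for each donor, treating the three donors as biological replicates and the triplicates as technical ones. A fair wording would be: "Anti-neuraminidase serum reduced initial infection of human airway cultures by about 50%, comparable to oseltamivir, consistent with inhibition of neuraminidase activity needed for virus to reach and enter target cells."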